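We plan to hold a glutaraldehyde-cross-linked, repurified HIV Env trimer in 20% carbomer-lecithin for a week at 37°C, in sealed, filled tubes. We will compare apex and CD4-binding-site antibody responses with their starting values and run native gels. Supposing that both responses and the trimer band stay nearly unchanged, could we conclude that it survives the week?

Evaporation might seem able to mask a loss by concentrating the protein, but your tubes are sealed and full.

The plan does resemble those in which a sample deteriorates during a long stay in a warm mixture. That requires material left free to change. With unfixed Env, even a thermostable one, this adjuvant can remove both signals entirely within three days, for unknown reasons, while saponin complexes leave about half after a week.

Your trimer, however, is cross-linked, which preserves Env for a week in either adjuvant. Steady binding with an intact band would therefore mean what it appears to mean. Run the week as planned, express each response as a percentage of its own starting value, and report survival under those conditions.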